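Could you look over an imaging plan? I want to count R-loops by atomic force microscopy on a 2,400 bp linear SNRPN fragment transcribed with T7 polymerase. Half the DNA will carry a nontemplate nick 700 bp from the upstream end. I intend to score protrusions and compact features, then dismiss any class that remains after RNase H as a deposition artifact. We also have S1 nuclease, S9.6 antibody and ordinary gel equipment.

That rule would discard real structures. RNase H clears the visible features from unnicked DNA, but forks and blobs remain on the nicked molecules. What keeps a fork there without RNA? My best guess is that the displaced strand has paired with itself into hairpins, which hinder its return to the template.

Image both DNAs before and after RNase H, alongside untranscribed samples. Establish that the hybrid has gone by loss of the S9.6 supershift.

Then divide all four preparations among buffer, RNase H, S1 and the two enzymes together, using S1 at a level that scarcely cuts nicked, untranscribed DNA. Removing the RNA exposes the template to S1, so the nicked, transcribed sample breaks clearly in the double digest. Look for a discrete 700 bp fragment and a smear around 1,500–1,600 bp, assuming a hybrid of roughly 100–200 nucleotides. Those products do not demonstrate hairpins, since S1 could simply consume the loose flap.

Take your deposition background from the untranscribed samples, and count the features that survive RNase H as a separate class.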